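A urea gel is meant to sort DNA by length, so that strands which have cut themselves can be collected. With salt present, however, intact guanine-rich strands can fold tightly and keep pace with the shorter product, exaggerating cleavage. Any separation can mislead this way if starting material has a second form that moves like product.

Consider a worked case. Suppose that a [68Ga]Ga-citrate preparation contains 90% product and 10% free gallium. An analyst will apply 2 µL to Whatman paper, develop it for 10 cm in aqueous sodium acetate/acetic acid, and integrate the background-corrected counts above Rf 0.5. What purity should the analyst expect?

The answer is 90% only if all the starting material stays behind. Free gallium, like the uncut DNA, can travel in two ways. On this paper it can peak near Rf 0.2 and again, probably as an acetate complex, at the product's 0.95. The proportion is not established, but migration of half would give a reading of 95%.

Whereas the DNA needs desalting and heating, this assay needs another support, because no integration window separates coincident peaks. Use iTLC-SG in about 0.1 M each of acetate and acetic acid, which places free gallium near 0.1 and product near 0.9. Findings vary among laboratories, so verify that eluate alone gives nothing in the product region. Measure colloid at the origin of a second iTLC-SG strip developed in acid-citrate-dextrose.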